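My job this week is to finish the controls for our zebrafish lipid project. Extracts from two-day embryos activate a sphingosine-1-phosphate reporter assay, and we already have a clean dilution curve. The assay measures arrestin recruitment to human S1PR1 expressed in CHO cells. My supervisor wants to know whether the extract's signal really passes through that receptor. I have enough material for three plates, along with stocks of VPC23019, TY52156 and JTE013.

Most people would read the datasheets and reach for VPC23019, since it blocks mammalian S1PR1. That reasoning can fail when the drug must act on receptors in zebrafish embryos. There it appears to block at least four subtypes, and I would choose an antagonist by testing rescue of each receptor's overexpression phenotype.

Here the fish only provide the lipid. The receptor is human and sits in cultured cells, so the datasheet applies and VPC23019 is the right choice.

I'll pick an extract dilution below the top of the curve, preincubate the cells for 30 minutes with vehicle or 0.01 to 10 µM antagonist, and add the extract. A matching series with pure sphingosine-1-phosphate will show that the blocker works. I'll also include an extraction blank, antagonist-only wells and a viability check, with equal solvent throughout.

After subtracting background, I'll plot the remaining signal against antagonist concentration. If both responses fall over a similar range and the cells stay healthy, I'll report that the extract activates the reporter through S1PR1.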